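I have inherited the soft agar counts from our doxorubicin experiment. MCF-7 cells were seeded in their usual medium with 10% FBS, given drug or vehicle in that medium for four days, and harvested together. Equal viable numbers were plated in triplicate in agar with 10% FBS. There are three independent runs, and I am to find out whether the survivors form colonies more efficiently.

Is vehicle a fair baseline? I would doubt it if the cells had spent the days before harvest in low serum, which can suppress colony formation even in full-serum agar and make survivors seem to have gained something. That would call for an additional full-serum control. These cells were in 10% FBS throughout, so the vehicle arm is already both serum-matched and full-serum. I will go ahead with the ordinary comparison, dividing colonies by viable cells plated and reporting drug minus vehicle efficiency across the three runs.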